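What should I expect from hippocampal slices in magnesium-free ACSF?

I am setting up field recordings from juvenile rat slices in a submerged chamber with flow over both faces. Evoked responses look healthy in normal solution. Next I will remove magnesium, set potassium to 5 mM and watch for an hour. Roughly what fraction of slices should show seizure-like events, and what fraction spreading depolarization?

Expect seizure-like events in about three quarters of slices, and little or no spreading depolarization (SD). Young, excitable tissue sounds ideal for SD, but species and chamber largely decide whether it appears in this solution. Submerged mouse slices give SD roughly 80% of the time with two-sided flow and 20% with flow above only. Those rates do not transfer to rats, however young. Make seizure-like events your primary outcome, or switch to mice if you need spontaneous SD. The figures come from one laboratory, so check them on your rig.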